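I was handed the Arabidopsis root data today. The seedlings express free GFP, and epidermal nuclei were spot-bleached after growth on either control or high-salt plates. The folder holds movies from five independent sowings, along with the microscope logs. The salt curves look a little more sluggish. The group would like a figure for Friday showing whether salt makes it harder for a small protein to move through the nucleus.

My first impulse is to get one D per curve from the instantaneous-bleach formula. But GFP moves during the bleach, and ignoring that lowers D. Worse for this comparison, any slow molecules would sit in the beam and bleach heavily. If salt slowed just a few percent, I could announce a general slowdown when the rest hadn't changed. Labs differ over whether free GFP has a slow pool at all, so I have to find out in these roots.

I'll trace each nucleus, make its boundary reflecting, and solve ∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ for fast and slow pools starting uniformly at 1 − f and f. The logs give me the real bleach length and imaging delay. I'll tune the bleaching rate k to reproduce the first post-bleach profile. I can't simply start from that image, since it doesn't show how the darkening is divided between pools.

Next I'll sum the pools over my measurement region and normalise as for the data. If the curves are already corrected for imaging losses, I'll leave those out.

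Each condition gets a least-squares fit with f = 0 first, tail included. Then I'll free f and both coefficients, starting at 0.05, 50 µm²/s and 1 µm²/s, and try other starts too.

The decision rests on residuals averaged across nuclei, especially the earliest frames. The second pool stays only where it removes a mismatch that recurs across sowings. If its coefficient wanders, I'll share it across nuclei and see whether fixing it at 0.5 or 1 µm²/s changes my conclusion.

Friday's figure should show fast D and whole-nucleus, pre-bleach f separately, with intervals from resampling sowings. I'll also ask about correlation spectroscopy, since a bleaching estimate two to three times lower would suggest my model is inadequate. Any slow pool is only a description, because anomalous diffusion or photophysics could mimic it.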